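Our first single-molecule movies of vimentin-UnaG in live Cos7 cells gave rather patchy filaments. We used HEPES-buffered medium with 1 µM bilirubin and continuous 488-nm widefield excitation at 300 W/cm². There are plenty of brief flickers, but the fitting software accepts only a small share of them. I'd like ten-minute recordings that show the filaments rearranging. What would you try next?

Take the oxygen out. In air, UnaG's bilirubin oxidizes so fast that many flickers are too weak to fit, and loosening your threshold cannot recover photons. Keep the bilirubin, and add fresh glucose oxidase at 560 µg/mL and catalase at 400 µg/mL in phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose. Blinking will carry on, with events lasting about five times longer. Lower bilirubin if they overlap. This combination also guards against laser damage that would otherwise stall rearrangement. Normal physiology is unproven, so compare motion and viability with unilluminated cells over several hours.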